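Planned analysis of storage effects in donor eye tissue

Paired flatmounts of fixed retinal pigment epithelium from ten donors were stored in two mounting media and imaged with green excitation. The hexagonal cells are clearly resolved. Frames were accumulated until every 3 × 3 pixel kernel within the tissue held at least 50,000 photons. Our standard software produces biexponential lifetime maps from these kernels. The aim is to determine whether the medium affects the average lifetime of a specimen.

We will retain the standard kernel analysis. Fitting one pooled decay per cell becomes important when recordings are short of photons, as they often are in living eyes. Kernel lifetimes can then come out shorter than cell lifetimes, possibly because too few late photons define the slow decay. Our kernels each contain at least 50,000 photons, so that shortage is absent. Segmentation would add little to a specimen average.

Each kernel will be fitted by maximum likelihood with the measured instrument response and identical settings. After routine inspection of residuals, we will compute τm = a₁τ₁ + a₂τ₂ using fractional amplitudes. We will exclude folds and tears, then average over the remaining tissue.

The outcome will be the difference between media within each donor. We will report its mean, its 95% confidence interval, and a paired t-test across the ten donors.

Because accounts of agreement between the fitting approaches vary by laboratory, the analyst will spot-check a few summed cell decays in one image. We expect close agreement and plan no offset correction.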